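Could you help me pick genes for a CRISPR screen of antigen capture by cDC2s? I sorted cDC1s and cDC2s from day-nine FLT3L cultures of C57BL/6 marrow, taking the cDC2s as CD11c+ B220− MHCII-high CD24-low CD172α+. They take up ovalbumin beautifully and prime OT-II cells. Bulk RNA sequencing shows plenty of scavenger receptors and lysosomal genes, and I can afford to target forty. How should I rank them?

Your sort lacks CD115 and CX3CR1. Roughly half those cells could be double-positive DC precursors, which capture antigen avidly, prime poorly and contribute macrophage-like transcripts. Your uptake and priming probably come from different cells, so your screen could end up targeting precursor genes.

Before ranking anything, stain fresh cultures cold and sort CD115− CX3CR1− cDC2s from your current gate. Separate immature from mature cells with CD83, and collect double-positive cells for comparison. Repeat the sequencing and uptake measurements by subset, then choose your forty from genes expressed in the double-negative cells.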